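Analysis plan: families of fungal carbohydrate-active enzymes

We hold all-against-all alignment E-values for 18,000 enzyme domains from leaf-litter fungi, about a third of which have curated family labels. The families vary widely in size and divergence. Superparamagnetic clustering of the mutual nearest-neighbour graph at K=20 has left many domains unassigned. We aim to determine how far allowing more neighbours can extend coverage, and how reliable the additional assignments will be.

We will increase K stepwise and freeze earlier assignments, because wholesale reclustering also adds edges to sound families. Their members can then contribute most added errors, even when newcomers are mostly correct.

Pairs with E above 0.1 will be discarded, and distances will be −1/log10(E). Starting at K=2, we will scan temperature until all clusters melt and collect leaves, meaning clusters that melt without splitting into two or more subclusters of at least three members. Each leaf will be frozen and replaced by its member with the smallest summed distance to the others. Representatives and unassigned domains will proceed through K=6, 20, 64 and all neighbours in the same way, with representatives scored by their earliest assignment.

Clusters containing at least four annotated members will take the label shared by at least half of those members. We will compare coverage and error, (false positives + false negatives)/(true positives + false negatives), with fixed-K runs, stopping when additions become too unreliable for annotation.

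Evidence on where errors originate is limited, so we will score shared, gained and lost domains separately. We will also inspect early clusters, since freezing preserves mistakes.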